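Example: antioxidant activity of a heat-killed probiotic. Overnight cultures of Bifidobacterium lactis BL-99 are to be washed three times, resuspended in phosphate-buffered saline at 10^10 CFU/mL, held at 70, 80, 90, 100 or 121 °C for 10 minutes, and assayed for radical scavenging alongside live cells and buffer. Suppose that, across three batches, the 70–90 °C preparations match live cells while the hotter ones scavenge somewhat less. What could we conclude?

Radical scavenging in the usual assays is a chemical reaction with thiols, aromatic residues, polysaccharides and small metabolites, none of which requires a living cell. Retaining it after moderate heating is therefore plausible.

One concern is that survivors in such a dense suspension supply the activity. Bifidobacteria form no spores, and at 70 °C a tenfold kill should take roughly a minute or less, with much faster killing at 80–90 °C. Even if a small tube spends three minutes warming, many orders of magnitude of killing should follow. Survivors would need to make up tens of percent of the population to explain a match with live cells. A pessimistic 10^6 survivors per mL would be only 0.01% of the starting number and would contribute a similarly negligible share of the signal. Plating is needed to call the product free of viable cells, but a few colonies would not alter the scavenging result.

A second concern is that the radical runs out, making unequal preparations look equal. The suspension holds roughly a few milligrams of dry matter per mL. At an illustrative 10–50 micromoles of scavenging capacity per gram, that supplies some tens to a couple of hundred micromolar, comparable to the roughly 100 micromolar radical in a typical DPPH assay. Exhaustion is thus possible, but would be evident as nearly complete bleaching. Nothing stated indicates this, and readings near that ceiling would simply need repeating on diluted samples.

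The supported conclusion is that BL-99 heated for ten minutes at 70–90 °C retains about the same scavenging activity as live cells in this assay, while 100–121 °C causes a modest loss. Survivors cannot reasonably account for this. The 70–90 °C range is a sensible choice for preserving the activity, although the result does not identify the responsible molecules or establish an antioxidant effect in the body.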